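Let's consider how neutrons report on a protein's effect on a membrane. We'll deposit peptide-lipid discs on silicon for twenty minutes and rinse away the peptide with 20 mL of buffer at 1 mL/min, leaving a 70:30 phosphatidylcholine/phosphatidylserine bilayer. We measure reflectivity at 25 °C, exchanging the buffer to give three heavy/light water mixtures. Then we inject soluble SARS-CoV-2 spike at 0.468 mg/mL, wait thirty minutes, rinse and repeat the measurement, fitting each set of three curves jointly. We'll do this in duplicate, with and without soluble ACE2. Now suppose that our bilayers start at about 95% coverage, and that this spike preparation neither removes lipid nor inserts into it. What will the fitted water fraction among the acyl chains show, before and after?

We should find about 5% water among the chains both before and after, within fitting error, with or without ACE2. The chains themselves exclude water, so this fraction mainly reports the area left uncovered. Might the rinses strip lipid and increase it? Our bilayer has already withstood 20 mL of flow before the first measurement, and long-chain phospholipids are so insoluble that a few more gentle exchanges remove very little, provided the cell stays filled. Fitting three contrasts together lets us separate water content from thickness. Any spike that merely binds would sit outside the headgroups, so we would still see a chain region that is about 95% lipid.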